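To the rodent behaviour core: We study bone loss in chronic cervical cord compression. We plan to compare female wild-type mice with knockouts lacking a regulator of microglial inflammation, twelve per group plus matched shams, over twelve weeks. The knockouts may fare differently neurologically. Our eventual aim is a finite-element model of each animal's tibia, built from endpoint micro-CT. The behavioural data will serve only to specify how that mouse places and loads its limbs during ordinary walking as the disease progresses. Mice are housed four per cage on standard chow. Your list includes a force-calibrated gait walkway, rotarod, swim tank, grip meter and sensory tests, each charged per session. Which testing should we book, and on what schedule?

A finite-element model of a tibia needs geometry, which your micro-CT supplies, and loads, which must come from the walking mouse. So the useful measurements are paw placement, stance time and the force through each hindlimb.

The force-calibrated walkway measures those directly, which makes it the natural booking. Suppose, though, that you used it carefully and still gave the model the wrong loads. The likeliest cause would be speed. Impaired mice tend to walk more slowly, and speed changes both stance time and peak force, so a brisk dash across the apparatus could misrepresent ordinary walking. That is plausible, but it can be handled within the same sessions.

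Might the knockouts' neurological differences demand a wider battery? Rotarod measures balance under challenge, swimming removes weight bearing, grip measures pulling strength, and sensory tests measure responses to stimuli. They could help explain an altered gait, but none supplies a walking load. Any deficit that matters for your stated purpose should appear in the steps themselves.

The walkway will not tell you how many steps a mouse takes daily, but neither will those tests, and you are asking how it steps. Severe paralysis could prevent usable crossings, although gradual compression should leave most animals walking. Group housing and standard chow give no reason for additional testing.

Timing does matter, because the final bone reflects weeks of changing load. An endpoint recording would miss that history, while weekly visits would probably buy little extra in a slowly progressing condition.

Book the walkway alone for all animals, including shams, at a habituated baseline before surgery and at weeks two, four, eight and twelve, with the last session just before tissue collection. Collect several uninterrupted, self-paced crossings with speed recorded, and weigh each mouse at every visit so that forces can be interpreted against body weight. I am confident about the choice of test, and moderately sure that this spacing will capture the decline.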